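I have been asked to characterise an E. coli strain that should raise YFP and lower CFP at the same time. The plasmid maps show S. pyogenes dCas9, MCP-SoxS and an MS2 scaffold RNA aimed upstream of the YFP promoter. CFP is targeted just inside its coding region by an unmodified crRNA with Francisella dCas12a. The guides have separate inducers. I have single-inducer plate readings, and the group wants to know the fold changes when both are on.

An activating guide with a hairpin next to a repressing guide without one makes me pause. When both load into dCas9, a plain sgRNA seems to win the protein and can wipe out much of the activation, even without a binding site. In that case I would put the MS2 scaffold on both, since it still represses downstream of a promoter.

Here, though, CFP is repressed by dCas12a. Its crRNA does not load into dCas9, and dCas12a does not use the scaffold RNA. There is no common Cas protein to fight over, so adding a hairpin to the crRNA would solve nothing. I will keep the constructs as they are.

I will grow replicate cultures with no inducer, each inducer and both, and read them at the same growth stage. After subtracting blanks, I will divide fluorescence by optical density, remove autofluorescence and report each condition relative to the uninduced one. Experience with combined circuits differs between labs, so I will confirm in those same wells that each effect holds when the other is switched on.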